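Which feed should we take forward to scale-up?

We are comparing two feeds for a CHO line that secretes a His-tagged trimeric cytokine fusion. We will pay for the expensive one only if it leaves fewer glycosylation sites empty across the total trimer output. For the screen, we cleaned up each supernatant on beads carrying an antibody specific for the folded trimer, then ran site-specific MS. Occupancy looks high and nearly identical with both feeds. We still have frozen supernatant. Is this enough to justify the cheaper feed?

Best answer: Purify the frozen supernatants by nickel capture and size exclusion, and choose the feed using the occupancy of that trimer.

Your beads admit only molecules with the right conformation. If poorly glycosylated trimers bind less well, both eluates can look excellent even when one feed yields many more of them. Such selection can add around 20 percentage points or more to a site's occupancy, including sites nowhere near the epitope. It needn't cancel between feeds, because the beads may reject a different share of each harvest.

Start by confirming that total trimer is what matters. If your final product will be purified with this antibody, the existing comparison is already relevant.

Otherwise, take at least two independent productions per feed and split each between the beads and nickel resin. Nickel also collects monomers and dimers, so follow it with a sizing column and pool only the trimer. Inspect that pool on a native gel, bearing in mind that a misfolded trimer can have the right size.

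Give every sample the same digestion and MS analysis. Occupancy at a site is G/(G + U), with G the glycosylated peptide signal and U the unglycosylated signal. Ask at each site whether the routes differ by more than the productions do. A protein-wide mean can hide the few sites that move. Then compare feeds using the nickel-route values, and mark the route on every plot. If the expensive feed offers no worthwhile improvement there, choose the cheaper one.

You can cross-check by analyzing the trimers that the beads leave behind. Where f is the fraction of trimers captured, f × bound occupancy + (1 − f) × unbound occupancy should reproduce the overall value.

This bias has not been widely characterized, and a glycan that hinders binding could reverse it, so no standard adjustment will rescue your screen. Without new measurements, claim similarity only for the antibody-bound fractions and state that overall vacancy may be much higher. Neither purification reveals what the cells degrade before secretion.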